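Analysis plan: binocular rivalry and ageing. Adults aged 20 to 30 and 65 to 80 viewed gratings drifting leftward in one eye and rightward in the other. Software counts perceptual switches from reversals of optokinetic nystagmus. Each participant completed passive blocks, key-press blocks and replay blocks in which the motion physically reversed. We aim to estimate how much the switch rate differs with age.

Each automated count combines the real switches that were caught with spurious detections. Proportional misses and steady false alarms would inflate slow rates and deflate fast ones, even at a correlation of 0.9 with reports. We therefore expect the raw age difference to be too small.

Within each age group, we will fit M = hT + f, where M is the automated rate, T the reference rate, h the fraction detected and f the false alarms per minute. Reference counts will include only changes between different exclusive percepts. Because noisy key presses also flatten the slope, we will verify it against replay. We will test, rather than assume, that misses favor brief percepts.

If coefficients, blinks and tracking loss are comparable, we will divide the raw difference by h. Otherwise, we will apply T = (M − f)/h separately, since unequal errors could even exaggerate the gap. We will report raw and corrected estimates, bootstrapping participants through calibration and comparison.

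Evidence for this compression is limited, so we will validate the correction on held-out blocks. Its transfer to passive viewing remains an assumption.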